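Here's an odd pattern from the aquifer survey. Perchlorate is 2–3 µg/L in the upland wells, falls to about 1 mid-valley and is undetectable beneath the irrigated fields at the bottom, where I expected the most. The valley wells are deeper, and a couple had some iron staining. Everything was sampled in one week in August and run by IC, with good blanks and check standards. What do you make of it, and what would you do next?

My best bet is that bacteria are reducing perchlorate in the valley groundwater. They do so once oxygen is depleted and nitrate is running low, and iron staining suggests that at least some wells have reached that point. The upland values could be natural, from atmospheric deposition concentrated by evaporation, particularly in a dry climate.

There are three other explanations worth checking:

- The deeper wells may tap older or confined water that irrigation drainage has never reached. Any agricultural perchlorate would then sit above their screens.
- Irrigation with low-perchlorate surface water may be diluting it. Farming need not add much unless Chilean nitrate fertiliser or contaminated water was used.
- Saltier valley water may be hiding the peak, which clean blanks and check standards would not reveal. With large direct injections and conductivity detection, perchlorate rides on the tail of the major anions, and even ordinary chloride and sulfate levels can make it read low. The loss grows with injection volume and at lower concentrations, so it could exaggerate your trend.

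I would test the last of these first, since not every lab sees this loss. Spike retained samples from each zone with 1 µg/L, as a high spike can understate it, and compare the added response with an equal reagent-water standard. If recovery falls outside about 85–115%, treat the low results as provisional and use barium, silver and hydrogen form cleanup cartridges, carrying blanks and low spikes through them, or send the samples for IC-MS/MS. Meanwhile, pull the well logs and plot perchlorate against screen depth and any nitrate, chloride and sulfate data you have.

Then resample about three wells per zone, adding shallow valley wells or field drains and the irrigation water. Measure dissolved oxygen, pH and conductivity in a flow cell and ferrous iron on site, and collect samples for manganese and major anions. Filter the perchlorate samples through sterile 0.2 µm filters and chill them with some headspace, so that reduction cannot continue in the bottle.

Oxygen below about 0.5 mg/L, little nitrate, dissolved iron and a falling ratio of perchlorate to chloride would support reduction, provided recovery is good. Oxygenated water with a steady ratio would favour dilution. Perchlorate in the shallow wells alone could mean either loss with depth or separate water bodies, and tritium would help there, since tritium-free water largely predates modern irrigation. Old water is often anoxic too, so both may apply.

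Include an upland sample in any mass spectrometry batch, because conductivity peaks at these levels deserve confirmation.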